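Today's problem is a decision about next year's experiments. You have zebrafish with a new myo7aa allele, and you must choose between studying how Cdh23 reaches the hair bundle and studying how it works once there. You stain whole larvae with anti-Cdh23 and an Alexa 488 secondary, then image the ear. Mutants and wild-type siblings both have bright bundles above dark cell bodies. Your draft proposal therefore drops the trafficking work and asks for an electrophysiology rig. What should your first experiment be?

Before you order that rig, look at the wild type again. Those cells make Cdh23 in the cell body, yet you see none there. If a compartment is blank in wild type, your stain cannot show a loss from it. The bundles offer little reassurance, because even poor transport can deliver enough protein to label them. You could be dropping the project that contains your main phenotype.

So your first experiment is to amplify the stain, using an enzyme to deposit many fluorophores near each antibody.

After the primary, give five 30-minute washes in PBS with 0.01% Tween-20. Postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock. Add biotinylated secondary against the primary's host, 1:250, overnight at 4°C, and repeat those washes. Premix avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 20 minutes, and apply for 25. Wash at least four times for 5 minutes. Now develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer. Stop and wash repeatedly in cold 0.1 M Tris, pH 7.5, with 0.15 M NaCl and 0.1% Tween-20. Mount in antifade and take roughly 0.8 µm confocal sections through whole cells.

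Try this on wild type first, tuning antibody dilution and development until cell bodies stand clear of background without the reaction plateauing. Then treat every genotype alike. Background rises too, so check that Cdh23-deficient larvae lose cytoplasmic signal, and leave out the primary to expose secondary binding and endogenous biotin or peroxidase.

Keep your Alexa stain for the bundles, and score the two compartments separately. Tyramide is nonlinear, so you may say "reduced," but you may not say "halved." The evidence for this approach is qualitative and narrow, which is another reason to run both stains. Once you have seen the cell bodies, choose your project.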